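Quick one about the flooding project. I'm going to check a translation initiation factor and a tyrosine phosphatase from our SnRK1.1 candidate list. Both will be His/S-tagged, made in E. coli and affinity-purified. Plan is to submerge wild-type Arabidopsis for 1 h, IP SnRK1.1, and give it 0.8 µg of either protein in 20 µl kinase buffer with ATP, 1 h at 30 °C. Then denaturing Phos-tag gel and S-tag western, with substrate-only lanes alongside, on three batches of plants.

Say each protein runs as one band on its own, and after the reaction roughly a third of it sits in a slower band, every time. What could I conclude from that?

Let's draw the two lanes: one band for substrate alone, and an extra, slower band after the reaction. Because we detect the S-tag, we are following our recombinant protein, and autophosphorylated SnRK1.1 won't show up.

Could something other than phosphate slow it down? Proteolysis would generally give faster bands, and denaturation removes noncovalent partners. Ubiquitination would need a whole enzyme cascade plus ubiquitin, which washed beads are unlikely to supply. A discrete Phos-tag shift after incubation with a kinase and ATP is very probably phosphorylation, and lambda phosphatase should collapse it.

Next we ask whose activity it is. An immunoprecipitate can carry other kinases, and our substrate-only lanes can't exclude them. But a third of 0.8 µg is roughly 3 to 7 pmol for proteins of 40 to 90 kDa. To overturn the reading, a passenger would have to do most of that work on both proteins, in all three preparations, while the enriched kinase did little. Since submergence activates SnRK1.1 and these proteins were already its candidates, that is possible but much less likely, assuming a specific antibody and ordinary washes.

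We might also wonder about the shared tag, which contains serines. However, SnRK1 prefers a basic residue at −3 or −4 with hydrophobic residues at −5 and +4, and the His and S tags offer no good match. Sites within the proteins are the better bet.

So we can conclude that both proteins are phosphorylated in vitro by the SnRK1.1 immunoprecipitate from submerged plants, making them likely SnRK1.1 substrates. Roughly a third of each is in a resolvable phosphorylated form under these conditions. A kinase-dead IP or activated recombinant SnRK1.1 would firm up a claim of direct action. Which residues are modified, and whether flooding drives this in the plant, remain separate questions.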